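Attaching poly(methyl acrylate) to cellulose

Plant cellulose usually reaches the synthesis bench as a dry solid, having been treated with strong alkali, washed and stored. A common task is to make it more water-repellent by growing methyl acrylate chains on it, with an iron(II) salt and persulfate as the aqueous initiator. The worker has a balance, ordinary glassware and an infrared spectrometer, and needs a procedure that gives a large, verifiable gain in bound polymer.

Give the dried fiber a full day in water before adding any reagent. It is tempting to assume that mercerization has left it reactive, but drying probably closes its pores and hides the grafting sites. Reswelling can make the difference between a negligible gain and nearly the fiber's own weight in polymer.

1. Weigh 0.5 g of dry cellulose and stir it slowly in 100 mL of water for 24 hours at room temperature.
2. Leave it in that water, fit a condenser, and work in a fume hood. The flask may contain air.
3. Warm to 40 °C and add equimolar ferrous ammonium sulfate and potassium persulfate. A few millimolar is a starting guess, to be adjusted by trial. Stir for 10–15 minutes.
4. Slowly add distilled methyl acrylate to 0.24 mol/L and hold at 55–65 °C for two hours.
5. Wash with water, remove homopolymer by Soxhlet extraction with acetone for 72 hours, and dry.
6. Calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass.
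7. Verify that another extraction removes nothing and that the band near 1735 cm⁻¹ has grown relative to the mercerized fiber. Hemicellulose also absorbs there.

When a radical reaction fails, chemists naturally suspect oxygen or scavenging by iron. Here, nitrogen is unlikely to improve matters, and reducing the iron can lower the yield. Examine swelling first, by running soaked and unsoaked portions in replicate and extending the soak until grafting stops rising. Next check temperature, persulfate, reaction time and the liquid-to-fiber ratio, any of which can cost most of the yield.

These conditions rest on limited evidence, so confirm them for your material. Shorter soaks are untested, and never-dried fiber may need none. Tolerance of air should not be assumed for other initiators or for open beakers, which also lose monomer.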